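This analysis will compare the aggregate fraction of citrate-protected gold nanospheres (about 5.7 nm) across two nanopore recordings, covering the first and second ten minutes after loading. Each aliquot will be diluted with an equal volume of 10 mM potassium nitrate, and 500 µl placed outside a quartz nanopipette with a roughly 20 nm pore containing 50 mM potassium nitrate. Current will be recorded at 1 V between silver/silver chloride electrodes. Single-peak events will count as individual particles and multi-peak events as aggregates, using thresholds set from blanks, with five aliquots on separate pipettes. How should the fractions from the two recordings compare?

The particles first meet salt on dilution, which gives 5 mM added potassium nitrate. Citrate-protected gold generally needs several tens of millimolar monovalent salt to aggregate rapidly, so repulsion should remain strong over twenty minutes. Neither single particles nor small clusters settle appreciably in that time, and the negatively charged quartz discourages adsorption.

The bath could then gain salt from the pipette. Changing its stability would require a rise of many millimolar, meaning micromoles of salt in 500 µl. A current of roughly a nanoampere moves only about ten picomoles in twenty minutes, and diffusion through the pore adds less. Capture likewise removes a negligible share of the particles, so the second recording samples essentially the same population.

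At the tip, particles meet a strong field and higher salt, which could promote contact. Their passage is brief, however, and most exposure to 50 mM comes after counting. Any clusters formed during capture, or coincident arrivals scored as multiple peaks, would contribute similarly to both recordings. Creating a difference would require progressive buildup at the pore, which is unlikely to dominate across five pipettes and would tend to show as baseline drift or clogging. Clusters too large to enter are missed in both periods.

The two aggregate fractions should therefore be about the same within counting error, with single-peak events probably predominating and no systematic rise in the second ten minutes. That would indicate a stable suspension over the measurement, although the multi-peak fraction remains an operational measure of aggregation rather than an exact bulk proportion.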